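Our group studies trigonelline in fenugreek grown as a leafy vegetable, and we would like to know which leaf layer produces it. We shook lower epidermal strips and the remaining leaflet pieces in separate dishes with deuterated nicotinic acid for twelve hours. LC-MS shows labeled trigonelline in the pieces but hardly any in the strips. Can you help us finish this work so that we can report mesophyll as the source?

Naming mesophyll now could mistake a failing strip for a tissue that makes nothing. Isolated lupin epidermis loses almost all its alkaloids within hours despite being a major producer. Fenugreek may differ, so compare unlabeled trigonelline in fresh and incubated strips. Your leaflet pieces also still carry upper epidermis.

Repeat the experiment with whole detached leaves drinking the precursor through their petioles, and include unlabeled controls. Pilot the concentration and timing, starting with three leaves each at 0, 6, 10, 18 and 24 hours. Strip each leaf only when you collect it, and freeze the parts immediately. For mesophyll with some veins, freeze a stripped piece upper side down on a slide and scrape the exposed face.

Quantify labeled trigonelline against tissue mass and an internal standard, and also as a percentage of total trigonelline. The producer should tend to pull ahead on both. Measure labeled nicotinic acid too, in case that layer is merely better supplied. Finally, image early leaf sections by mass spectrometry, because rapid import can resemble synthesis in extracts.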